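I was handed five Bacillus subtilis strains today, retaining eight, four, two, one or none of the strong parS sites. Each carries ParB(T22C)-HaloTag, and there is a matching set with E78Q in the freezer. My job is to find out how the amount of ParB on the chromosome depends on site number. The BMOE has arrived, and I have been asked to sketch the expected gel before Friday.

A quick sketch of steadily rising dimer would confuse closed gates with bound protein. I should expect near-background cross-linking even with eight sites, since much localized ParB is apparently open after CTP hydrolysis. E78Q won't rescue the series, because it closes largely without parS. I will keep hydrolysis intact and run anti-ParB ChIP-qPCR, measuring recovery over input at each site, its flanks and a distant locus against the zero-site strain. For relative totals, I will integrate background-subtracted ChIP-seq signal across whole enriched regions, then check the fraction of fluorescence in foci.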